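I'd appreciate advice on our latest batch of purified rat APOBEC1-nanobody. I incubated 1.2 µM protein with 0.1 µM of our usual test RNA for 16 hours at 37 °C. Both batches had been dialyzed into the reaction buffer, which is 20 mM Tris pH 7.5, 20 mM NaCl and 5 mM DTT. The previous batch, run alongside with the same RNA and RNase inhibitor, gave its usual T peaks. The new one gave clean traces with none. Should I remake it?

Most people would suspect the new protein and inspect it on a gel, and that is the right move here.

A good preparation of this enzyme can look dead when the reaction is cool or salty, including when storage buffer raises NaCl to around 75 mM. Results from other labs are mixed on this, so check with a salt series if you ever change buffers. Your proteins, however, were dialyzed into 20 mM NaCl and incubated at 37 °C. They carried in no extra salt, and the older batch worked under the same conditions. That also clears the shared RNA, primers and sequencing.

Proceed with ordinary troubleshooting:

1. Run equal amounts of both batches on SDS-PAGE. Look for a full-length band, degradation products and contaminants that could have inflated your concentration estimate.
2. Spin the new batch and measure the protein remaining in solution. If possible, use size-exclusion chromatography to look for aggregates.
3. Review the purification record for overheating during lysis, delays or repeated freezing and thawing. Confirm the expression plasmid by sequencing.
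4. Repeat the assay once with a fresh aliquot at the corrected concentration, to exclude a pipetting error. Keep your current buffer, time and temperature, and include the older batch and a no-enzyme control.
5. Calculate T/(C+T) from sense-strand peak heights at the cytosines your older batch edits. Values around 25% are normal, whereas Sanger sequencing cannot reliably distinguish values below about 5–10% from noise.
6. If the new batch remains blank while the older one works, make a fresh preparation from verified plasmid and test it the same way before using it on samples.

Your present reading is reasonable: the new batch has much less activity than the old one. Use the older material for urgent experiments while you replace it.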